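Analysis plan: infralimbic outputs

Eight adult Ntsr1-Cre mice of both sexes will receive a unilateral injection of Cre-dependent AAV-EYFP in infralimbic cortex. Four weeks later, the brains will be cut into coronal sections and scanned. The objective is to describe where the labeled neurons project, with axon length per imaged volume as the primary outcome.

Because prefrontal results differ between labs, we will verify cell identity before assuming a thalamic target. Labeling may comprise few layer 5a cells innervating accumbens, without layer 6 (GN220), or mainly layer 6 corticothalamic cells with scattered layer 5 cells (a line listed as GN209). We will confirm our founder line, although its influence is untested. After EYFP immunostaining, cells will be counted in layer 5a, between the calbindin and Ctip2 bands, and in FoxP2-positive layer 6. Both accumbens and thalamus will be imaged, and absent axons will be interpreted against cell counts.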